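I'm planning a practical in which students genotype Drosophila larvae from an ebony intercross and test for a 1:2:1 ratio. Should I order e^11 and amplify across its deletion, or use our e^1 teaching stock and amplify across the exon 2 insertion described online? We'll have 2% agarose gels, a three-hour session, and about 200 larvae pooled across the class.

Best answer: Sampling noise is the usual worry with class ratios, but 200 larvae are ample for this demonstration.

What separates your options is how well the DNA change behind each phenotype is established. Years of reliable visible inheritance don't verify a molecular description, and if the description doesn't fit, primers based on it may give the same band from every genotype.

With e^1, your class could then score roughly 150 carriers and homozygotes as wild type, and blame their pipetting or the cross. Its annotated exon 2 insertion is unreliable for genotyping, as dark flies can give a wild-type-sized product there. This is unexplained and not every lab sees it, so test your own dark adults if you want to keep that stock.

I'd order e^11, whose deletion of about 500 bp is independently confirmed. Compare overlapping amplicons from mutant and wild-type adults, sequence the shortened one, and put primers outside both breakpoints. A design giving 900 bp from wild type should give about 400 bp from the mutant. Before term, run known heterozygotes through the students' own extraction method and make sure both bands appear, because the shorter product can dominate.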